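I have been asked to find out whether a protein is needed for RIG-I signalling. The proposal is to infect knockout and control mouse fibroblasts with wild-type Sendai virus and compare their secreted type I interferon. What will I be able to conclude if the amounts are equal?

I could conclude only that interferon is normal under those conditions. TRAF6-null mouse fibroblasts give that answer too, although their IL-6 is reduced and other stimuli uncover a partial interferon deficit. Whether my protein behaves similarly needs testing.

So I will add an established C-defective Sendai strain and an unrelated trigger, such as transfected double-stranded RNA. I will read IL-6 beside interferon, and check phosphorylation of equally expressed IRF7 beside IRF3. Any defect gets a rescue test. Until those results are in, I will leave the protein's role open.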